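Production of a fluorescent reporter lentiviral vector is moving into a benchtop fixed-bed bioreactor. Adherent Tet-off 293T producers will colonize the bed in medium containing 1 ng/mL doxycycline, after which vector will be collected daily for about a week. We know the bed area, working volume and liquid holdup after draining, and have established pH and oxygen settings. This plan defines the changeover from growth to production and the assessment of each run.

The changeover will consist of a drain and refill, with no flush of the bed. Successive medium exchanges dilute this low dose sufficiently. Flushing can give an impressive early peak followed by a steep fall, whereas unflushed beds tend to produce more steadily. Disturbance of the cells may contribute, although output can fall with little detachment, so clear effluent does not show that a flush was harmless.

1. Seed about 20,000 cells/cm² and grow for 96 hours with doxycycline.
2. Estimate carryover as starting concentration × holdup / (holdup + fresh volume), counting liquid in both bed and tubing. A 40 mL holdup and a 760 mL refill would leave 0.05 ng/mL, excluding drug in cells. The second exchange would dilute that another twentyfold.
3. Drain gently. Pass no rinse of buffer or medium through the bed.
4. Immediately pump in warm, doxycycline-free complete medium at a low rate to the working volume, and resume circulation.
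5. At 24 hours, send the medium to waste and refill.
6. At 48 hours, harvest and refill. Repeat daily through the week, ending sooner if shedding becomes substantial.
7. Record volume, infectious titer and detached cells for every harvest.
8. Calculate the primary endpoint as the sum of (titer × harvest volume) / bed area. Report it for each replicate run, along with the spread and daily profiles.

Runs will not be ranked by peak or early titer, which can favor a culture that soon fades. Any change in fill volume will also be judged on the primary endpoint, because additional medium may only dilute the product.

Evidence in fixed beds is sparse and does not establish the size of the benefit. If induction lags while cells remain attached, or if we adopt another line, much more doxycycline or early harvests only, we will compare flushed and unflushed runs with all other settings matched.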